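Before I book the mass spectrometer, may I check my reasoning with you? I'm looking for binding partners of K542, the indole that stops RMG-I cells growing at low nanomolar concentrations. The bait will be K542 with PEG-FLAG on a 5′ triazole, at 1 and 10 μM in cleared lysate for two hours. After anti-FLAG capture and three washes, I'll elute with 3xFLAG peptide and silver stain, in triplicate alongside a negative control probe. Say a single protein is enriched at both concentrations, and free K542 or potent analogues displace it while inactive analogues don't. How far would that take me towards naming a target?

I start from what affinity capture was built on: soluble proteins that stay folded in lysate and hold a ligand through washing. A membrane protein or fragile complex could be lost, and low nanomolar growth inhibition doesn't guarantee slow dissociation. But a reproducible, displaceable band would show that this protein has the necessary properties, although others could go unseen.

Could the 5′ linker block binding to the real target? That would chiefly give me no specific band. To mislead me here, an unrelated protein would have to bind the probe and also distinguish potent from inactive untagged analogues. That seems unlikely, especially if the analogues are close relatives with similar solubility. The same competition argues against binding to FLAG, PEG or beads.

I also wonder whether the band is a passenger on the true binder. That is possible, but I would usually expect the binder to appear alongside it.

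So I would book the instrument. Once identified, this protein would be a specific K542 binding partner and a strong candidate for the target responsible for growth arrest. To name it outright, I would want direct binding to purified protein, with affinities tracking cellular potency, and a resistant mutant or expression change that shifts K542 sensitivity in RMG-I cells.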